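## Fixed, mounted DAPI at 590 nm fades more gently than a cubic rule predicts

In fixed, DAPI-stained cultured cells in hard-set antifade mountant, two-photon bleaching at 590 nm rises faster than linearly with power, but no faster than power squared. This holds at 2.5–10.5 mW average power at the specimen, with 200 fs pulses at 80 MHz and a 1.3 NA objective.

It is tempting to borrow the cubic or steeper bleaching of some other dyes. That predicts at least 27 times faster fading when power triples, rather than 3–9 times, and could push you into needlessly dim or slow imaging.

The gentler rise could be a property of DAPI, but that is unproven. It could instead come from the mountant, the wavelength or saturation at high power.

## What extra power costs per photon

Below about 7 mW, signal grows roughly as power to the 1.7. At that rate, tripling power would give about 6.5 times the signal. By calculation, collecting the same photon count then costs 0.5–1.4 times as much bleaching.

At higher power, signal rises gradually less steeply, mainly through reversible saturation. The cost per photon can then exceed this estimate.

## Where the trade-off changes

For DAPI at 680 nm and about 9 mW, lowering power reportedly does little to the already slow bleaching, while raising it reportedly causes rapid damage. SYTOX Green at 580 nm and Hoechst 33258 at 560 nm gain less signal from extra power than DAPI does. For other stains, mountants or laser settings, and for live cells, assume neither the cubic rule nor the squared limit.

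## Choosing your power

For fixed, mounted DAPI at 590 nm, budget for ninefold faster fading when power triples within 2.5–10.5 mW. Higher power gives more signal, but whether it costs more bleaching per photon is unsettled. By default, keep your usual setting for valuable specimens until you have checked.

Image three fresh fields at your usual power and three at your intended higher power until fading is measurable. Keep detector gain fixed and avoid clipped pixels. Plot the fraction of signal remaining against cumulative background-subtracted counts, dividing each nucleus's counts by its brightness in a brief first image taken at one common low power.

If the high-power curve overlaps or lies above the other and structure is intact, use the higher power to save time. If it falls faster or damage appears, keep the lower power.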